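Dear colleague,

Lung alveolar cells taken from donors are grown with supporting fibroblasts. Give those same companions to alveolar cells made from stem cells, for fairness, and they can lose their identity markers. The two populations then seem less alike than they are.

Similarly, the repair enzyme APE1 readily cuts DNA at a missing base in its standard buffer, but barely touches sites carrying a peptide. For unknown reasons, low magnesium and slight acidity let it cut those too. In both cases, equal treatment handicaps one candidate.

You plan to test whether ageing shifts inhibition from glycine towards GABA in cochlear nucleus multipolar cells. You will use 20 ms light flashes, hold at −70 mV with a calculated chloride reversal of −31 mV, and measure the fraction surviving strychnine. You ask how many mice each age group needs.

That number depends on whether one voltage treats both receptors evenly. Like the fibroblasts or the buffer, it may suppress one side of your comparison. GABA-A currents can reverse 10–15 mV negative to glycine currents, and some 30 mV negative to your calculated value. Your GABA/glycine ratio could then be three- to fourfold too low, obscuring an age effect. More mice won't remove that bias.

The offset is unexplained and other labs' findings vary, so check it in a pilot. Here you needn't find each candidate's favourite condition, because slopes allow for differing reversals. In each cell, record from −105 to +15 mV in 10 mV steps, four times over, before and during strychnine. Correct for junction potential and series resistance, subtract to obtain glycine, and take both slope conductances at −60 mV. Size your groups from how GABA's conductance share varies between mice.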